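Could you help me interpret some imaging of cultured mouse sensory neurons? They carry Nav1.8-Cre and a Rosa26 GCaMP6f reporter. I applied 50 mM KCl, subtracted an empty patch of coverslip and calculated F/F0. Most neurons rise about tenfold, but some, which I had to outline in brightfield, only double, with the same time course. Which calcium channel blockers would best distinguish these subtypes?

Most people would start with blockers, but suspect weak GCaMP expression first, even with Rosa26. Coverslip subtraction leaves cellular autofluorescence in F0, which can shrink a barely fluorescent neuron's ratio severalfold without changing its kinetics.

Plot peak F/F0 against background-subtracted baseline at identical settings. If the small responders are the dimmest, report dim and bright neurons separately, and do not infer less calcium entry. This explanation is unproven and comes from limited chromaffin cell observations, so check expression in your neurons with GFP immunostaining.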